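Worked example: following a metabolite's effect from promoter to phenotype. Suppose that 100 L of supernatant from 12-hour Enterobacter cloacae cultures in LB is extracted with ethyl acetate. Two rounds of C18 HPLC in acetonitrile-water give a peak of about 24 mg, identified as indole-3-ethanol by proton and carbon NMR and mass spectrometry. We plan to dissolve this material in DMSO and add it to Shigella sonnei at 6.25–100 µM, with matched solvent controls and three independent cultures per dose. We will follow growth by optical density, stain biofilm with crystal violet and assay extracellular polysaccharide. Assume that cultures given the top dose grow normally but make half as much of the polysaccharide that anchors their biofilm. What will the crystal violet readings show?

The crystal violet readings will be clearly lower at 100 µM than in the matched DMSO controls. About half the control value after blank subtraction is a reasonable rough guess, with lower doses probably giving readings progressively closer to the control.

Crystal violet stains the cells and matrix that remain attached after washing. With half as much anchoring polysaccharide, there is less matrix, and more cells rinse away. Attachment need not be proportional to polysaccharide, so the direction is more certain than the size. Because growth is normal, the decrease cannot be put down to a smaller population, and the solvent controls account for DMSO.

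Since the material came from a culture extract, one might wonder whether something co-purified with it is responsible. After two rounds of HPLC and identification by NMR and mass spectrometry, any unnoticed component should be minor. At 1% of the material and a similar molecular mass, it would reach only about 1 µM at the top dose, so it would have to both co-elute twice and be unusually potent. Nothing here points to that. It would also leave this prediction unchanged, because the stain responds to the loss of anchoring polysaccharide whichever molecule causes it.

The top-dose wells should therefore be as turbid as the controls before washing, but paler after staining, showing reduced biofilm formation without growth inhibition.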